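Can a procedure manufacture its own evidence? Hot thiolate, used to strip methyl groups from two sulfurs on linked aromatic rings, can instead expel one sulfur and close a new ring. The product's NMR spectrum passes easily for the intended one.

In DNA footprinting, reactions meant to cut at guanine and adenine also cut at the thymine substitute aminoallyl-dU, for unknown reasons. The extra bands resemble exposed guanines. Both methods disguise unplanned chemistry as a believable result.

**Exercise**

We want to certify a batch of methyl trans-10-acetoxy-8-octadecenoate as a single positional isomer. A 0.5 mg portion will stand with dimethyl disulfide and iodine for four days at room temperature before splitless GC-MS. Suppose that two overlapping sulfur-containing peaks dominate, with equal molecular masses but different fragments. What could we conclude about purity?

**Solution**

Counting derivatives assumes one product per compound, but a reagent that reaches a second susceptible group can inflate the count. Here the iodine mixture corresponds to the thiolate or cutting reagents, and the allylic acetate to the expelled sulfur or modified base. A pure batch could be rejected.

Two peaks do not establish impurity. One allylic acetate gives mainly two mono(methylthio) alkenes, with sulfur at either end of the allylic unit, while tris(methylthio) products stay minor even after four days. The free alcohol mainly gives the normal bis adduct, although acid hydrolysis destroys it and again leaves mostly thioethers.

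Check for mass 342 and fragments at m/z 199 and 229, which place the unit at C8–C10. Then hydrogenate a fresh portion over Adams' catalyst, and judge positional purity by whether its alpha-cleavage ions show oxygen anywhere besides C10.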